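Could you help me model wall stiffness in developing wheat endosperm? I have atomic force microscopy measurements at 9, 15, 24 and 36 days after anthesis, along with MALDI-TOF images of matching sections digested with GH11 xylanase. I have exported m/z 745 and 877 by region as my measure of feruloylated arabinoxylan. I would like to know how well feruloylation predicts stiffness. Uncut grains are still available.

Remeasure your predictor before fitting anything. Early wheat walls are rich in acetyl esters, and their fragments at 743 and 875 have M+2 isotopes that a typical TOF counts in your two channels. These can outweigh the true ferulate peaks, so the regression could assign an acetylation effect to ferulate or even return the wrong sign.

1. Cut new sections at all four ages and add acetylxylan esterase to the xylanase. CE6 is a reasonable choice, provided it leaves a feruloylated standard intact. Do not substitute alkali, which removes both groups.
2. Set the dose on day 9 material, going up until the 42 Da ladders are lost.
3. Require 745 and 877 to remain after 743 and 875 disappear. Otherwise subtract the predicted isotope signal, roughly 10% of each parent, and mark small residuals as unreliable.
4. Apply equal internal standard throughout, and calculate each region's feruloylated-to-nonferuloylated ratio.

Regress stiffness on that relative index, accounting for age and for regions sharing a grain. Your existing images remain useful as acetylation maps.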